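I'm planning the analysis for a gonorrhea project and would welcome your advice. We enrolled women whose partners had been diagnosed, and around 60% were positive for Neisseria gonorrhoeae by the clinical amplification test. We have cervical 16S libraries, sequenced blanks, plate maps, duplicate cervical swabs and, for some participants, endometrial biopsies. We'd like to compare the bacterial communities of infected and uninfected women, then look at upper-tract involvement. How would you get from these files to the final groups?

A diagnostic can detect only what reaches its tube, so sequencing another swab can reveal an infection it missed. Where infection is common, such misses make up an appreciable share of the negatives. Copying the clinic's labels and discarding unexpected gonococcal reads would leave those women among your controls.

1. Calculate the expected infected share of negatives as p(1−Se)/[p(1−Se)+(1−p)Sp], using prevalence p, clinical sensitivity Se and specificity Sp. At your prevalence, with near-perfect specificity, sensitivities of 98%, 95% and 90% give about 3%, 7% and 13%.

2. Search all libraries for gonococcal variants before setting groups, and check that your database can assign them. Related Neisseria can look alike by 16S, so treat matches as candidates. If the share of negatives with reads fits your estimate, missed infection is a sufficient explanation.

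3. Retest those women, which is the decisive step. Extract their duplicate swabs and available biopsies separately, and run replicate qPCR specific for N. gonorrhoeae. Include blanks and women negative by both methods. If those women amplify about as often, the confirmation is unconvincing.

4. Move confirmed women to the infected group, saving the clinic's labels for a sensitivity analysis. Decide endometrial status separately. Where it is unresolved, keep the woman in the main comparison and omit her from the upper-tract analysis.

5. Leave every positive diagnosis standing even when reads are absent, because sequencing is less sensitive overall.

6. Among infected women, check that read abundance rises with qPCR burden. Expect only a moderate rank correlation.

For chlamydia in cohorts like yours, most discordant cases can be expected to confirm, although the evidence is thin. That rate may not carry over to gonorrhea, so let your own qPCR decide. Contamination remains a leading explanation if blanks contain comparable reads or the plate maps show reads following high-burden neighbors. Remember also that finding DNA does not prove the organisms were alive.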